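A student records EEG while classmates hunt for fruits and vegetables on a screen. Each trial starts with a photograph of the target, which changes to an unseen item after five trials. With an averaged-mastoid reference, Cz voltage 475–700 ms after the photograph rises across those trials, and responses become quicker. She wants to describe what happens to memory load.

1. Does the rise demonstrate increasing load?

No. That reading presumes a late positive component, but photographs can evoke a negative slow wave whose decline also lifts voltage.

2. How can she distinguish them?

She should merge repetitions, view Fz, Cz and Pz, and map the interval. A centroparietal positivity suggests the former, and a lasting frontocentral negativity tentatively suggests the latter.

3. Can she simply average 200–700 ms?

No. That mixes in the novelty-related N2 (200–250 ms) and familiarity-related N400 (350–450 ms). Each of the three windows needs its own signed mean.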